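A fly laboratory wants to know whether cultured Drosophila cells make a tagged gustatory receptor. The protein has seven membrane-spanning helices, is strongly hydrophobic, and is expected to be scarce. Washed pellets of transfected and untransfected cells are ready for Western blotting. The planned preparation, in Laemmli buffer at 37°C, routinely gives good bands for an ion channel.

Strong hydrophobicity matters here because signal reflects the amount expressed multiplied by the fraction that enters the gel and is detected. Even 37°C can shrink that fraction, presumably through aggregation, until a faint band vanishes. The fraction differs between proteins, so the channel cannot control for it.

It follows that the first blot should vary temperature within one lysate. Digest with DNase I, add room-temperature Laemmli, split, and incubate for about 45 minutes at room temperature or 37°C. Compare equal loads with untransfected controls at long exposure. Precedent is scant, but check this before concluding that expression failed.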